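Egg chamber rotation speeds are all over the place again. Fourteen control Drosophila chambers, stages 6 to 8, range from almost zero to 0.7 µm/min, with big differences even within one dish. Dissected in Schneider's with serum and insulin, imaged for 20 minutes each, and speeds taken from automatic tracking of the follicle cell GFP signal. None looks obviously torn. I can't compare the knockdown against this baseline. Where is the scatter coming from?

Most likely you're mixing stages and including stalled chambers. Rotation speeds up over stages 6 to 8, so 0.7 µm/min is plausible, but near zero suggests subtle damage, leftover muscle sheath or tired medium.

First rule out the tracking with drift-corrected kymographs of your three slowest and three fastest movies. Sloping lines in a "stationary" chamber mean the tracker failed, so use the slopes instead, measuring centrally where curvature matters least. Then plot speed by stage and time since dissection.

If the stalls are real, use medium at pH 6.9 to 7.0 with 15% serum and fresh 0.2 mg/ml insulin. Remove the sheath and older chambers, avoid compression, and image within an hour. FM4-64 reveals hidden damage. Compare about 15 undamaged stage 7 chambers per genotype, from at least five females.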